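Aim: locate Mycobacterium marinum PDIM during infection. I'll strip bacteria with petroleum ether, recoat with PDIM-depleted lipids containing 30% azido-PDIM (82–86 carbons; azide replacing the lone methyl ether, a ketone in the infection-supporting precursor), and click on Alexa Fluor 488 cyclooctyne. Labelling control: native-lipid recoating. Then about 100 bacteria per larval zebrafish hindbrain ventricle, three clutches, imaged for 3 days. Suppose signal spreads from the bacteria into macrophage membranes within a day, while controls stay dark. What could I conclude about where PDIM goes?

We first need to ask whether the tagged molecule still represents PDIM. The azide is a small substitution on a lipid of more than 80 carbons, leaving the long chains and both esters intact. That position already tolerates a change from methyl ether to ketone without losing the ability to support infection, so the azide is unlikely to destroy activity.

The fluorophore is a larger change, because it is bulky and charged. It could alter the transfer rate or how deeply the lipid sits in a bilayer. But to produce spreading simply by washing off, it would have to overcome an enormous hydrophobic anchor, which is unlikely. We should still expect the conjugate to travel with lipid.

Could we be following dye alone? Native-lipid recoated bacteria receive the same dye and stay dark, which argues against carryover, nonspecific labelling and autofluorescence. The triazole linkage is stable, and PDIM's branched esters resist hydrolysis. Extensive breakdown within a day is therefore unlikely, and released water-soluble dye would not be expected to outline membranes.

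We can reasonably conclude that PDIM placed on the bacterial surface moves into macrophage membranes within the first day of infection, and that native surface PDIM probably does likewise. We are following only the applied coat, so newly made PDIM is invisible, and the images don't establish exact native kinetics or whether spreading is needed for infection. Comparing bacterial burdens in the labelled and native-recoated groups would provide a convenient confirmation that the coat remains functional.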